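Lysine hydrochloride is added to glutaraldehyde to stop cross-linking promptly. Yet the coloured product forms more slowly with a large excess than with a moderate dose, probably because of the accompanying salt. By the next day, the high doses look alike. An ingredient can thus overshoot its optimum, and the reading time can conceal this.

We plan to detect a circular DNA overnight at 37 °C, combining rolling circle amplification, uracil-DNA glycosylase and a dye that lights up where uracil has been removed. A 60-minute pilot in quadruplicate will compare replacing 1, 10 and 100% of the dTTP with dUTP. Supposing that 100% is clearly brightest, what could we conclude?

Here too, an ingredient is pushed to its limit and judged at a single moment. Forcing a process can bring costs that show on a different timescale from the gains.

| Part | Quenching | Amplification |
|---|---|---|
| Input raised | Lysine hydrochloride | dUTP |
| Suspected cost | Added salt | Crowded dyes dimming each other |
| Misleading reading | Late | Early |

The cases share only a pattern, and the last row must be learned by measurement. High dUTP fractions lead for roughly 100 minutes, but fractions below about 2% finish brighter. We could therefore conclude only that 100% wins at one hour. Adopting it would probably cost overnight signal.

To choose properly, run 0, 0.5, 1, 2, 10 and 100% for the whole night, holding dUTP plus dTTP at 1 mM. Subtract the dUTP-free control and rank the final readings. Expect a winner near 1%, although the template and dye may shift it.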